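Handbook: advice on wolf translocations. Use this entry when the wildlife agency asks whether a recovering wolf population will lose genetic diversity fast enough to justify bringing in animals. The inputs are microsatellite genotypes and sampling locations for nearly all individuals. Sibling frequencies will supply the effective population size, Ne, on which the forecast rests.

1. Form five-year cohorts to limit the mixing of generations.
2. Choose a first-degree relatedness cutoff from simulated families, starting at 0.45, so it suits your markers.
3. Remove close kin only within one home range, initially 10 to 15 km. This counters family oversampling. Widening from 10 to 25 km cuts Ne by roughly 40% in densely sampled wolves, exaggerating the need for translocation.
4. Obtain Ne from COLONY with full likelihood and monogamy, since wolves breed in pairs.
5. Base the advice on that locally pruned estimate, taking proportional heterozygosity loss per generation as 1/(2Ne).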